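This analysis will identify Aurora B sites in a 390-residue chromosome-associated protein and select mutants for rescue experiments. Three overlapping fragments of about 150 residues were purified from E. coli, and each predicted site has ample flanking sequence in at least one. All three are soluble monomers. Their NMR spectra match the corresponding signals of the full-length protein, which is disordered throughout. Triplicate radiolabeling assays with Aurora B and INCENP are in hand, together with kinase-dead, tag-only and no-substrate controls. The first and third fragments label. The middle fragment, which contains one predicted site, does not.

The standard procedure is to set aside unlabeled fragments and map the labeled ones. Its weakness is that a domain which misfolds in bacteria can conceal a good site, so that shorter, nested pieces must be tested before a negative is trusted. That cause is absent here. The protein has no folded domain, and the middle fragment is a short, soluble monomer in the same disordered state as in the whole protein. We will therefore follow the standard procedure without further truncations.

1. We will quantify each band from unsaturated exposures, subtract local background and divide by the moles of substrate loaded.
2. A fragment will count as positive if it labels in all replicates above the kinase-dead and tag-only controls. The no-substrate lanes will identify bands arising from Aurora B or INCENP.
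3. If quantification confirms that the middle fragment is at background, we will record it as negative under these conditions and provisionally exclude it.
4. We will locate phosphates in the two positive fragments by mass spectrometry. Single and combined alanine substitutions will test whether those residues account for the labeling.
5. We will align orthologs and advance conserved, confirmed sites from both fragments, whichever is brighter, because labeling strength does not measure biological importance.
6. We will seek the same modifications in endogenous protein from mitotic cells. Finding a phosphate in the middle region would reopen that region, since isolated fragments can lack a distant docking site.
7. We will express wild-type, alanine and glutamate versions at comparable levels in cells lacking the endogenous protein, then score localization and chromosome segregation. If both substitutions fail to rescue, we will report that either phosphorylation cycling or the original residue itself may be required.

The final map will list biochemical confirmation, cellular detection and rescue separately for each site.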